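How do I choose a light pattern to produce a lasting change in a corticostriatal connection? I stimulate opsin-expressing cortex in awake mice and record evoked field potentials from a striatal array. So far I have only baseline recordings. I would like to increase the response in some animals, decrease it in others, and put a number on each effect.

Screen several patterns in your own preparation. The familiar slice rules, that theta-burst potentiates and slow trains depress, work in some awake experiments and do essentially nothing in others.

For Chronos stimulation of orbitofrontal cortex with dorsomedial striatal recording, expect theta-burst and 5 Hz to resemble controls, and sustained 60 Hz to depress strongly. That evidence is narrow and leaves room for small or delayed effects. Results also differ among labs for unknown reasons, so check as follows.

1. Set 15 ms test pulses at 0.2 Hz. Adjust power for reliable responses, roughly 8–30 mW, and then hold it fixed.
2. Record 30 minutes of baseline.
3. Give separate groups candidate protocols your opsin can follow. Try theta-burst (four pulses at 50 Hz per burst, ten bursts at about 10 Hz, ten repeats), 5 Hz for 15 minutes, and 60 Hz for five minutes. Include time-matched controls receiving only test pulses, because responses drift.
4. Record for another 30 minutes.
5. Measure peak-to-peak amplitude in the 100 ms following each pulse. Keep electrodes where this significantly exceeds the preceding 100 ms during baseline.
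6. Compute 100 × amplitude / mean baseline amplitude in one-minute bins.
7. Average electrodes within each mouse. Report the stimulated change minus the control change, with a confidence interval. Counting electrodes as independent can make trivial differences significant.
8. Before trusting a null, show that the response can move. In the orbitofrontal pathway, use sustained 60 Hz for depression and cocaine (20 mg/kg, intraperitoneal) for acute enhancement.
9. Monitor evoked spiking and movement. Fields alone cannot distinguish synaptic change from cortical excitability, and 60 Hz speeds mice up during delivery and slows them afterward.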